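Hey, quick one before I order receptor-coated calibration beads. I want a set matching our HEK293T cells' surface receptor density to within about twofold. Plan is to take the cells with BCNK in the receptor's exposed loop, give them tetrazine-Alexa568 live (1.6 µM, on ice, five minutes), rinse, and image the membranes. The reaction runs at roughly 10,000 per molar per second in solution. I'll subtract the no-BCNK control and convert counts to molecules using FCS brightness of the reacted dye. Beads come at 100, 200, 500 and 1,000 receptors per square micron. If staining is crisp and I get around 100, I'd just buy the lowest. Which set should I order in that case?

The rate constant times 1.6 µM times 300 seconds gives 4.8, or about 99 percent completion. If ice and the crowded surface slow the reaction threefold, I still get about 80 percent, so kinetics alone need not break a twofold tolerance. The cold limits internalization, the control handles nonspecific sticking, and using reacted dye for brightness accounts for tetrazine quenching.

But that calculation assumes every receptor still carries a reactive BCN. The strained alkyne is not inert while it waits for dye. It can add thiols and react with sulfenic acids, and it has spent hours in the medium, cytosol and secretory pathway before staining. A receptor whose handle has been consumed can sit on the surface perfectly well and remain invisible. Any full-length receptor made by inserting a natural amino acid at the stop codon would be invisible too.

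Neither the control nor FCS detects that missing population. Crisp staining only shows that the surviving handles label cleanly, and even a plateau with more dye or time would only show that those handles were exhausted.

So I read 100 as a lower bound. The lowest beads are adequate only if at least half the receptors are labelled, and I think there is a substantial risk that fewer are, though some labs see labelling that low on live cells and others do not. At 20 to 40 percent labelling, the true density would be 250 to 500. I cannot establish that fraction from these data.

I would hold the order for one measurement that does not depend on BCN, using a saturating fluorescent Fab or ligand of known labelling ratio on the same BCNK cells, then buy the nearest set. If the order had to go today, I would choose 200, which covers true densities of 100 to 400, though that remains a hedge.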